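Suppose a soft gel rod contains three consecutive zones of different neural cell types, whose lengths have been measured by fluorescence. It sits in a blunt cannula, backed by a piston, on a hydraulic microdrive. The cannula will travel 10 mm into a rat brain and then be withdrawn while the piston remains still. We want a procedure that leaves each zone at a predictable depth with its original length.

Begin with the descent. Tissue ahead of an open cannula must move aside or enter it, and even a 420 µm bore can admit brain. If tissue intrudes a distance x against a flush-loaded rod of length L, the piston blocks escape and only L − x remains for the graft. Withdrawal over a still piston then deposits an already compacted rod.

The tip must therefore be shut during travel. Because the graft occupies the bore, the closure should be removable from outside, without pushing on the graft. A breakaway sheath meets both conditions.

1. Select thin polymer tubing that just clears the cannula. Allow about 8 mm beyond the insertion depth for gripping, with exposed shaft above.
2. Shut one end with an electric bag sealer and pare the seal to 0.5 mm.
3. Cut through the seal three times, parallel to the axis, to release air and create weak points.
4. Refine it in a gel phantom until it resists insertion but tears easily when pulled.
5. Load the rod with its deepest zone at the tip, and apply a sterile sheath.
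6. Incise the dura, advance fully, and fix the cannula rigidly.
7. Raise the sheath with forceps until the cannula breaks through.
8. Hold the piston on its own stationary arm and remove cannula and sheath together.

The cost follows from geometry. For sheath and cannula outer diameters D and d, track area rises by the fraction (D/d)² − 1, or about 65% for 686 and 534 µm.

This argument does not predict how often or how far tissue intrudes, and practical support is thin. Test your rods in a few animals euthanised at once. Take 2 mm slabs enclosing the track, label for about a week per antibody step, clear, and image by confocal microscopy. Compare each zone with its starting length, and assess long-term survival separately.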